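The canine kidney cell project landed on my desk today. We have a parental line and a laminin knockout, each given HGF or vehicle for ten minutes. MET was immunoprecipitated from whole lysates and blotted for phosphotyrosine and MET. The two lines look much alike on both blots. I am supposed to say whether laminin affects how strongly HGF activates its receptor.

HGF reaches only surface MET, but these precipitates include internal MET too. Losing laminin could shrink the surface pool without changing the total, hiding stronger activation of what remains. I'll repeat the stimulation alongside unstimulated dishes labeled with membrane-impermeable biotin for streptavidin capture. I need R (phosphotyrosine/precipitated MET, minus vehicle), S (surface MET/surface loading control) and T (total MET), each relative to parental cells. For each replicate I'll calculate R × T/S, an index of activation per surface receptor, and report it beside R and S.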